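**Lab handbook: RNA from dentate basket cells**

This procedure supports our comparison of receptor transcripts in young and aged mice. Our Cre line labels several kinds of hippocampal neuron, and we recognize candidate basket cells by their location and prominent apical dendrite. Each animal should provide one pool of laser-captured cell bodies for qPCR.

These samples come from unfixed cryosections, where thawing and air-drying erase soluble fluorescence.

1. Label sparsely with eNpHR3.0-YFP or ChR2-YFP, because multipass transmembrane fusions keep dendrites visible through processing.
2. Air-dry for five minutes, then use 75%, 95% and 100% ethanol (30 seconds each) and xylene (one minute), because capture needs dry tissue.
3. Confirm that shapes are recognizable without fixation, which conceals reporter loss.
4. When somata suffice, pilot existing tdTomato or EGFP first, since either can persist in freshly embedded tissue whose sections stay frozen until rapid dehydration.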